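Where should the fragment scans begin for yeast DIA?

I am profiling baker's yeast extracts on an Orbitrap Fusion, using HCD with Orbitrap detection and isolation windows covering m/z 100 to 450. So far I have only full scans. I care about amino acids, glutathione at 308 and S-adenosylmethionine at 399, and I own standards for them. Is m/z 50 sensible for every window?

Best answer: Use about 85 if all windows must share a value. The Fusion's useful HCD range ends at roughly five times the first mass. Thus 50, a good Q Exactive setting, serves precursors only up to about 250. Above that, heavy fragments and surviving precursors fade, which hurts library matching and can look like too much collision energy.

Starting at 85 moves the approximate ceiling to 425, taking in both glutathione and S-adenosylmethionine. It also sacrifices amino acid fragments at 70, 72 and 84, so collect those in an extra injection starting at 50 for windows below about 250.

This ratio is lightly tested and not every lab sees it, so validate the arrangement with your standards. Record each from 50, 70, 85 and 100 without changing energy or ion filling. Compare absolute heavy-ion intensities, and take the lowest start that keeps the ions you need. Then optimize collision energy and compare against references over the shared range, examining the two larger metabolites separately.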